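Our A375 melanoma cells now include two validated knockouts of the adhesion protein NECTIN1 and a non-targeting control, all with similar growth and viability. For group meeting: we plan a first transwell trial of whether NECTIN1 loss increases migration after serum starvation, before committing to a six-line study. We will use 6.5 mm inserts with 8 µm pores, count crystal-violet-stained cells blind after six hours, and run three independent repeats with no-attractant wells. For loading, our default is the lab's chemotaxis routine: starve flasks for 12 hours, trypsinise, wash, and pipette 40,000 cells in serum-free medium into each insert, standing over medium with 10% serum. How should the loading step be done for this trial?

Let's start with whether 40,000 cells is sensible. The membrane is about 0.33 cm², so each cell gets roughly 800 µm². A rounded cell covers perhaps 200 and a spread one two or three times that, so they shouldn't pile up, and many could touch once spread. Growth shouldn't distort six hours, given that the lines grow alike. Serum will leak upwards, but equally for all three.

What state are the cells in when the clock starts, though? NECTIN1 works at contacts between cells, so a likely way for it to restrain migration is by holding starved neighbours together. Your routine gives those contacts twelve hours to develop, then pulls them apart and may clip the surface proteins too. Settling, spreading, replacing protein and rebuilding junctions could take much of the six hours, while serum reaches cells on the membrane within minutes. The controls might never regain their starved contacts and could migrate just like the knockouts, wrongly discouraging the six-line study.

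Lifting with EDTA would spare the proteins but still separate the cells, and a longer assay would only let contacts reform in serum. Starving them on the membrane avoids both problems. The cost is that some may cross early, which you can measure.

So I'd seed the 40,000 cells into the inserts first and let them attach and spread with the same complete medium on both sides. Then rinse, starve for twelve hours with both chambers serum-free, and start the six hours by moving the undisturbed inserts over 10% serum or no attractant. Check on a spare insert that most control cells touch their neighbours, raising the density if they don't, and fix one insert per line at transfer in each repeat so you can subtract the early crossings.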